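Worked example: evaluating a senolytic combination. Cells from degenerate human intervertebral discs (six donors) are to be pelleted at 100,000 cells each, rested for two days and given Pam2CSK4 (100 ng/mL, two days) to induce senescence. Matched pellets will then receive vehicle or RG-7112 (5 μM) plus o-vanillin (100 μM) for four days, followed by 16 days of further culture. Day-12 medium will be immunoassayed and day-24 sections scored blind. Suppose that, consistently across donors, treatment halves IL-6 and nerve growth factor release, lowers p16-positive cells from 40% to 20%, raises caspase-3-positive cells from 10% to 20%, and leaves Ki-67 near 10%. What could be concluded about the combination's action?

If a senolytic reading later proved wrong, the first place I would look is general toxicity, since a vehicle control cannot show which cells died. Poisoning would raise caspase-3 and lower both secreted factors. However, indiscriminate killing would leave the p16-positive share near 40%. Starting with 40 positive and 60 negative cells, reaching 20% requires losing about 25 positives even if every negative survives, and more if negatives also die. Sustained Ki-67 also argues against broad poisoning. Some collateral damage is possible, but it is unlikely to explain this pattern.

The other blind spot is that cells could lose p16 and secrete less without dying, particularly as o-vanillin has anti-inflammatory activity. To explain everything, that would require half the positive cells to remain suppressed 16 days after washout, plus a separate cause for the extra apoptosis. It may contribute, especially to the day-12 secretion result, but preferential killing is the simpler account. Replacement by proliferation has little support either, as Ki-67 is flat, and selective removal alone would only lift it to roughly 13%.

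You could reasonably conclude that the combination reduces senescent cell burden and inflammatory and neurotrophic secretion, most likely through preferential apoptosis of senescent cells, without evident stimulation of proliferation. Cell counts per pellet and p16/cleaved caspase-3 co-staining during treatment would confirm the selectivity directly, since day-24 staining misses the initial deaths. Claiming synergy or an advantage over either drug would require single-drug arms.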